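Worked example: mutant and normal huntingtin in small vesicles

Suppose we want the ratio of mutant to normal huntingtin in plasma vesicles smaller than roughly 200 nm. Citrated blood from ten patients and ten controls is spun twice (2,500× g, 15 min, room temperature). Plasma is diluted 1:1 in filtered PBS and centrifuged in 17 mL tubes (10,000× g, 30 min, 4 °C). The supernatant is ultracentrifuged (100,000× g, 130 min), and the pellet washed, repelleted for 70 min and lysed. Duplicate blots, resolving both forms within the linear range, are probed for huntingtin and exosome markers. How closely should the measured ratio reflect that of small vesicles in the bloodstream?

My first concern is whether larger particles reach the final pellet, especially since platelets contain huntingtin. Two spins at 2,500× g remove nearly all platelets before the plasma is chilled, and dilution lowers the viscosity so that 10,000× g clears most remaining fragments and large vesicles. Some vesicles above 200 nm will survive, but to distort the ratio they must both supply much of the huntingtin and carry a different mixture of its forms. As a rough illustration, if they supplied a tenth of the protein and were 70% mutant against 50% in small vesicles, I would measure 52%.

I also wonder about free huntingtin sedimenting during the long spin. Although large for a protein, it sediments much more slowly than vesicles, so little should survive both pelleting steps. Washing loses vesicles too, but I see no strong reason for that loss to favour either form, and comparing two bands within one lane cancels overall recovery and loading.

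I therefore expect the patients' measured ratio to be a good approximation of that in circulating small vesicles, within the precision of the blot, even though absolute recovery will be incomplete. Controls should show only normal huntingtin.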